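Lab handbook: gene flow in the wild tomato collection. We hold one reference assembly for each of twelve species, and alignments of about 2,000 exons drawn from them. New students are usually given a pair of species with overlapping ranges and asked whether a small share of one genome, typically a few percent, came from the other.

A quick three-species bpp run can look decisive, yet weak introgression inferred from single sequences may appear or vanish as the analysis changes.

1. Launch all twelve species first, because this takes longest. Save time by halving loci randomly.
2. Add triplets and five-species sets, because membership can change the verdict.
3. Fit the larger sets with and without major gene flow elsewhere, because that can change it too.
4. Claim introgression only if support persists throughout. Report conflicts as unresolved, because the limited evidence doesn't establish which analysis to trust.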